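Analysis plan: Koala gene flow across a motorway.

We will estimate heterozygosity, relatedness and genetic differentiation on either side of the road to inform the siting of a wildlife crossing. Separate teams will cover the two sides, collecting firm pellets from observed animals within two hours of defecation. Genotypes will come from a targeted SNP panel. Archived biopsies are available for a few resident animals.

Sample preparation. All estimates require well-genotyped individuals, so host cells will be washed off in the field. Freezing pellets for later shaving is excluded because it can leave well over half a panel missing, which would remove animals from the analysis and weaken relatedness estimates.

Collectors will immediately shake one pellet in a wide tube containing 800 µL of PowerFecal Pro CD1 buffer, then withdraw it intact. Washes will be chilled, frozen at −20°C at the earliest opportunity and transported frozen. The liquid alone will enter extraction within one month. Because immersion without shaking gives little benefit, both teams will use a duration and force settled beforehand on repeat pellets from the same animals.

Quality control. Missingness will be calculated as uncalled loci divided by panel loci. For each side, we will report its mean, its worst values and the proportion of samples meeting a preset threshold. Equivalence to tissue is unproven, so calls will be checked against the biopsies. Only passing samples will contribute to the population estimates.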